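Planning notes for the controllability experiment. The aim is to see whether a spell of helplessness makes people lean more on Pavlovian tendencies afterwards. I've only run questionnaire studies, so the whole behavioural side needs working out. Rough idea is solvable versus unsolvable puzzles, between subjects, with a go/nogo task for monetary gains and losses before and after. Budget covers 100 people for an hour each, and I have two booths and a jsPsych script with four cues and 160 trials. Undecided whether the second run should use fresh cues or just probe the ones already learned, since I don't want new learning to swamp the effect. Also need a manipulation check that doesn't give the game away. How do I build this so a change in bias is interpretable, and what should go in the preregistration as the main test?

I'll use fresh cues with feedback in both runs, because the bias shows up during learning. An old-cue probe without feedback is better only if my question becomes expression of existing learning. Hiding outcomes can itself raise measured bias, possibly through caution or lower perceived control, the very thing I'm manipulating. So any probe would go in both arms, before and after the puzzles, with choices still paid and its bias scored separately.

1. I'll allow 10 minutes for consent and practice, 15 per run, 10 for puzzles and 10 for ratings and debriefing.
2. Each run gets 40 trials per cue, 80% valid feedback and real money, with cue sets counterbalanced.
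3. The script will randomise 50 per arm to solvable or mostly unsolvable anagrams, matched for duration. That confounds uncontrollability with failure, so a claim about control itself would need escapable versus yoked noise across my two booths.
4. I'll bury control and frustration ratings among fillers before and after the puzzles, and probe suspicion at the end.
5. My preregistered test will be the group coefficient when regressing post-test bias on group and baseline bias. Bias is accuracy on go-to-win and nogo-to-avoid minus accuracy on the other two cues. I'll fix exclusions beforehand and retain people who report no helplessness.
6. Accuracy overall and for each cue, go rate and a learning model will be secondary, to separate bias from caution or giving up.

This gives 80% power for about d = 0.57, so smaller effects could be missed. First I'll pilot on about eight volunteers for credibility and second-run ceiling, dropping to 70% validity if needed.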